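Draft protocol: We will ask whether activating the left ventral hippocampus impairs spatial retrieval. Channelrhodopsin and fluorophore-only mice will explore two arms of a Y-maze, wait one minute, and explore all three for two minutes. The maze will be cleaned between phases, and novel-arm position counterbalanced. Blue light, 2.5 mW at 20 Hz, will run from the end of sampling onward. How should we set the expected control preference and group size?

Comments: Side bias is the usual objection, but counterbalancing covers it.

My concern is that the baseline comes from animals receiving an intervention of their own. Whenever control handling pushes a readout the same way as the treatment, less remains for the treatment to change. For example, replacing culture medium to deliver a drug itself weakens the histone marks induced by an infection, leaving the drug less to suppress. Here, light delivery could erode preference before the opsin contributes, and a real role in retrieval would be missed.

On limited evidence, opsin-free mice can fall to chance with light in the delay and test, probably through distraction, while the same light during sampling spares them. A 65% mean borrowed from that schedule is therefore unsafe.

1. Plan provisionally for controls at 50–55%.
2. Cover connectors and implants, and habituate mice to flashes elsewhere, treating both as unproven precautions.
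3. Pilot separate groups of tethered, opsin-free mice with no light, sample-phase light and delay-plus-test light.
4. If the last group is clearly above 50%, use 16 × SD²/D² mice per group, where D is the number of points of its preference you expect stimulation to remove.
5. Otherwise, consider rewarded T-maze alternation with light at the choice, which measures a somewhat different process.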